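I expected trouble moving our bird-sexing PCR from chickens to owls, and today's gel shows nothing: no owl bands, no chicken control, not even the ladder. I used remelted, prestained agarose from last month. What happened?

Most likely the stain in your reused agarose has faded after a month of storage and another heating. The ladder doesn't depend on PCR, so its absence points to the gel or imaging, and your owl reactions may be fine.

If you still have the gel, soak it for 30 minutes in fresh stain, such as 3x GelRed or 0.5 µg/ml ethidium bromide, and image it again. Do it today, before the bands diffuse. If the ladder appears, you have your answer.

If it stays blank, check the imager with a spot of DNA mixed with fresh stain, making sure the lamp and filter suit that dye. Think back to the tracking dye too. If it went backwards, the leads or gel were reversed, and if it ran off the end, your products may have followed. If it migrated normally and the imager works, try a new ladder aliquot.

Before repeating any PCR, run 5 to 10 µl of the leftover products on a freshly made and stained 2% gel, with fresh buffer, at about 5 V/cm. Take a look after 15 minutes to confirm the ladder is visible. A ladder without chicken bands means the PCR also failed, so repeat it with fresh reagents. Chicken bands without owl bands point to the owl DNA or primers. In that case, try a 1:10 template dilution to relieve inhibition and an annealing gradient of about 48 to 56 °C, and check that your primers aren't chicken specific.

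One owl problem is worth anticipating. With the common P2/P8 primers, the Z and W products can be too close in size to separate on agarose, making females look male. The 2550F/2718R pair usually gives a wider gap, though success varies by species, and polyacrylamide or capillary electrophoresis is the fallback. Include a known male and female of your owl species before trusting any single band as male.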